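Carbon tetrachloride is given to mice to injure the liver so that repair can be studied. A liver enzyme must first activate it. Yet mice whose blood vessels cannot secrete Wnt signals may escape detectable injury while some cells still stain for that enzyme, possibly because they activate too little. Seeing one requirement met makes us overrate the whole process.

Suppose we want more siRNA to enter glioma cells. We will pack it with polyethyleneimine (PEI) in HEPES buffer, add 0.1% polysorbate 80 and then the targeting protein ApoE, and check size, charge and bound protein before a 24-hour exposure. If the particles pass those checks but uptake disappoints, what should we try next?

Like the liver stain, these checks cover only an early requirement, and can stay reassuring when a later one fails. Bound ApoE corresponds to the visible enzyme, and cell entry to the injury. Trusting the checks, we would clear the particles and blame the cells.

Try omitting the polysorbate. Although it anchors ApoE on solid nanoparticles, it can reduce uptake of these complexes to that of free siRNA, even as more ApoE binds. They may fall apart in culture medium, though this is unproven. Let the complexes form for 30 minutes, add ApoE directly at 12.5 µg/mL for an hour, and compare uptake with uncoated complexes. Expect only a small gain with PEI, and move to a hydrophobic polymer if you need a larger one.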